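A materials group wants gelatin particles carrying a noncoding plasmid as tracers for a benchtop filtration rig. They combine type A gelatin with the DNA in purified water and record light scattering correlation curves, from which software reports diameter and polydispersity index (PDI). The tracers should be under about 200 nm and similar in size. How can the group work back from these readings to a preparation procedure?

Dissolve the gelatin at 55 °C, but combine it with DNA only when both are at 37 °C. The reasoning runs as follows.

Correlation decay gives a diffusion coefficient D, and diameter follows from d = kT/(3πηD), where k is Boltzmann's constant, T is absolute measurement temperature and η is viscosity. PDI reflects the spread of decay rates. Both readings therefore describe whatever clusters formed when positive gelatin met negative DNA.

Loose or merged clusters diffuse slowly and read large. If tight packing requires gelatin helices, which melt above about 40 °C, hot mixing should enlarge them. That mechanism is unproven, but expect mixing at 55 °C to double the diameter or worse and to raise PDI sharply. Check your own gelatin at 23 and 37 °C, whose ranking is less certain.

Clusters also merge when their charges cancel. Hence vortex equal volumes of 100 µg/mL DNA and 2–10 mg/mL gelatin for one minute, and select a measured ratio just off zero zeta potential.

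Later heating acts on complexes already assembled and is thought to gel them. For stability, apply four rounds of 55 °C for 30 minutes and 0 °C for 5 minutes.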